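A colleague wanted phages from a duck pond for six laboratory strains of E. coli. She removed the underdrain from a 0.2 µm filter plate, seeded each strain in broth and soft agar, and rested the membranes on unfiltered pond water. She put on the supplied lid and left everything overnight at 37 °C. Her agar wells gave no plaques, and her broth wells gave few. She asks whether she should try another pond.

She should first repeat the run with adhesive PCR film pressed onto every well rim, leaving no vents and keeping pressure off the membranes. Loosely lidded wells can lose liquid even while touching the pond water, which does not reliably refill them. Broth titres fall and soft agar may yield nothing, so her result says little about the pond.

Closing the wells will not keep phages out, because they cross the membrane without evaporation drawing them upward. Nor does restricted air prevent enrichment.

I would seed about 10^5 CFU/mL in medium with 1 mM CaCl2, keeping both broth and 0.5% agar. The sealed plate should rest on the sample in a lidded tray wrapped with Parafilm, with an hour of gentle shaking before the overnight incubation.

Evidence favouring film over a lid is narrow, so she should check her setup with a known phage at 10^6 PFU/mL in the reservoir. Host-free wells should approach that titre, and susceptible cultures should far exceed it. If any wells shrink, she should fix the seal before trusting a negative.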